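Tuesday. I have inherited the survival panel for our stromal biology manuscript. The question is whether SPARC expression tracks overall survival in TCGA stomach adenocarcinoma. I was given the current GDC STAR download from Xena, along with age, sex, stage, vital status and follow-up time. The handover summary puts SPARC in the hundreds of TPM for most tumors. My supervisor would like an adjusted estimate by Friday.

Hundreds of TPM is the detail that settles my plan. Had this gene been sitting near 1 TPM or lower, I would worry that the handling of a few reads was deciding which patients looked high and which looked low. I would then fetch the legacy RSEM values too, measure agreement and fit the same model to both. SPARC is abundant, so that scarcity of reads does not arise. The ordinary analysis of the file I already have will do.

First, I will write down the endpoint and covariates before looking at any curves: overall survival, adjusted for age, sex and stage. I will record the release and download date as well.

Second, I will select primary tumors, keep one sample per patient and join the clinical records by patient barcode. Anyone alive at last contact is censored on that date. I need to count the people excluded for missing follow-up or covariates.

Third, I will prepare the predictor. Xena's values are already log2(TPM + 1), so they need no further logarithm. Within the final patient set I will take z = (x − mean)/SD, which makes the effect readable per standard deviation.

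Fourth, I will fit one Cox model with continuous z and the planned covariates. A median split can illustrate the panel, but the estimate should use the full range of expression.

Fifth, I will inspect the Schoenfeld residuals. If stage violates proportional hazards, I will stratify by stage and refit.

Finally, I will write up the hazard ratio, its 95% interval, the numbers of patients and deaths, and the pipeline. I will describe it as an association in one observational cohort, since replication would take different patients. That should all fit comfortably before Friday.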